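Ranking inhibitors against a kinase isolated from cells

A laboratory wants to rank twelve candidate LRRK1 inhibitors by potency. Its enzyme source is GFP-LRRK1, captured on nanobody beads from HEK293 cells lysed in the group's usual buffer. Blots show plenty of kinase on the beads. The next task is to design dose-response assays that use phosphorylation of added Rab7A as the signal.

Dose-response curves need a strong uninhibited signal, so check the lysis detergent first. The customary 1% Triton X-100 recovers LRRK1 normally but leaves little activity to inhibit. Lyse in 0.3% CHAPS or 1% digitonin, which keep activity nearer that of recombinant enzyme, and wash without Triton. Evidence for this difference is limited, so compare matched preparations against recombinant LRRK1 before titrating compounds.

Triton remains suitable for following inhibition by blotting cellular phospho-Rab7A. The milder detergents extract only about half as much Rab7A, so each readout needs its own choice.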